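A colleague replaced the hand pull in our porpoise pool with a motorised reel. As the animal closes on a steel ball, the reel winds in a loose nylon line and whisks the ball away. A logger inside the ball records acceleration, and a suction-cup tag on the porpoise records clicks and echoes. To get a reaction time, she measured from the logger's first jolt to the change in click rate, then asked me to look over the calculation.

Her clock starts too soon. Even a motor must first take up slack and turn the ball, which jolts the logger while hardly altering the echo. That can last about 100 ms, enough to double a reaction time. She should plot the echo envelopes click by click, with range = sound speed × delay / 2. The ball traces a V, and time zero is its apex, where range stops falling and starts rising. The logger remains useful for pull strength. Comparing its onset with each apex will show how far it leads on this reel.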